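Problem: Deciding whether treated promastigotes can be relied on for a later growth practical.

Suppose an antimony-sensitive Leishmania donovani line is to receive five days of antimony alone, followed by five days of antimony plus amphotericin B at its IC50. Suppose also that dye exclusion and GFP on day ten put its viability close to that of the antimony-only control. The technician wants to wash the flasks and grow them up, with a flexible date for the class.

A viability stain describes cells on the day of washout, and how well it anticipates recovery depends on the drug and the schedule. A sensitive line can stain almost like its control and still mostly fail to regrow within three weeks when bortezomib is added after antimony. Late addition of the uncoupler FCCP can also give good staining with poor regrowth. Amphotericin B can reduce this line's recovery if it is given with antimony from the first day.

Diagnosis: Here amphotericin B enters only after five days of antimony, at its IC50. These promastigotes recover from that sequence, so the near-control score is a fair guide and the technician's expectation is right. No separate recovery study is needed.

Action: Spin the cells at 1800 × g for 10 minutes to wash them, resuspend in drug-free growth medium and incubate at 26 °C. Look for motile promastigotes weekly, allowing for the fact that recovery can take five weeks even with antimony alone. Go ahead with these flasks and schedule the class once they have grown up.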